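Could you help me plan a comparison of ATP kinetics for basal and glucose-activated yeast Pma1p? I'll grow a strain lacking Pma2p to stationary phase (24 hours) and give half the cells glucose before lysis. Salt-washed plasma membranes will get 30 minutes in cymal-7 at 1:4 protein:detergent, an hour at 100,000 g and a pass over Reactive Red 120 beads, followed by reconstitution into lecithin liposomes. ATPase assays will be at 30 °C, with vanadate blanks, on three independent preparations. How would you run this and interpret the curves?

Detergent purification only preserves a regulatory state if the restraint survives leaving the membrane. Detergents can release the plant pump's inhibitory tail, so your basal enzyme could conceivably emerge activated. Yeast Pma1p, however, forms robust hexamers with contacts between tails and neighbouring subunits, and you will assay it back in lipid after a mild detergent. Erasing the comparison would require most basal pumps to stay released, which seems unlikely. Assaying the starting membranes alongside will show any shift.

Vanadate blanks assume complete inhibition, and basal Pma1p is the less sensitive form. Its inhibition constant is still only roughly micromolar to tens of micromolar, so a few hundred micromolar should suffice.

I would go ahead. Wash the cells, give half 2% glucose for about ten minutes, and keep glucose present through their lysis. Work cold with protease inhibitors, and remove any phosphatase inhibitors before assay. Measure initial rates at pH 6.5 over about 0.1–12 mM MgATP, with constant free magnesium and a protonophore, normalising to outward-facing Pma1p. Fit Vmax and Km, allowing cooperativity if needed. Expect activated pump to have a severalfold higher Vmax and a lower Km, roughly 0.5–1.5 mM against 2–4 mM, reflecting relief of autoinhibition.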